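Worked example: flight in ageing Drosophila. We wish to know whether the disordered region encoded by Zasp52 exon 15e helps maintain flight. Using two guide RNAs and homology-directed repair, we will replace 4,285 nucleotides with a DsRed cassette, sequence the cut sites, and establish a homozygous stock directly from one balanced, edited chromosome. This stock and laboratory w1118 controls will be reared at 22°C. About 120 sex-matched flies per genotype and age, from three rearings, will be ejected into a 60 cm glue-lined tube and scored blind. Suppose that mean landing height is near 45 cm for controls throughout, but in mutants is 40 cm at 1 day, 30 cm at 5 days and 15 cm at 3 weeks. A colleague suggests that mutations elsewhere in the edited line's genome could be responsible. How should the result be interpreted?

Let's start with what the flies do. Lower landing means poorer flight, and the deficit grows from 5 to 15 to 30 cm while controls hold steady. We need a cause of severe, progressive failure.

Could that cause lie elsewhere? Making one chromosome homozygous also fixes its passenger mutations, and neither sequencing the cut sites nor repeating rearings excludes them. But ordinary background differences would more plausibly give a modest offset than this collapse by three weeks at 22°C. We would need a strong, viable flight mutation that happened to accompany our edit, and well-chosen guides rarely create one. Against that coincidence, we have a known, large lesion in a Z-disc protein that supports flight muscle structure. Weakened Z-discs deteriorating with use would readily produce this pattern, so a passenger is possible but much less likely.

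We should also consider whether the DsRed cassette disturbs other Zasp52 transcripts. It would have to reduce those isoforms substantially to explain the result. Nearly normal flight at one day argues against wholesale loss of gene function, although subtler effects remain possible, and checking the shorter isoforms would address them.

So we interpret the result as good evidence that the exon 15e region helps maintain flight with age, with a small defect already present in young adults. Our colleague's explanation is not the likeliest reading. To confirm the assignment, we can place the edited chromosome over an independent Zasp52 deficiency, where we expect the decline to persist.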